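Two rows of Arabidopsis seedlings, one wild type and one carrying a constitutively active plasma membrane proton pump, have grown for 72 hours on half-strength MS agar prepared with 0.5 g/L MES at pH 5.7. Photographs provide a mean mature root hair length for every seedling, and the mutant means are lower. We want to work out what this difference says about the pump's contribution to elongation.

A hair responds both to its own pumps and to the acidity around it. Approximate the mutant-minus-wild-type length at MES concentration C as

D(C) = G − A(C),

where G is the genotype effect at equal medium pH and A is the extra shortening from the mutant's acidified medium. Whenever A exceeds a positive G, the measured sign is reversed. One medium cannot separate these terms.

MES has a pKa near 6.1, so its unprotonated fraction is 1/(1 + 10^(6.1 − pH)). Between pH 5.7 and 5.0, where even wild-type hairs shorten, it absorbs about 0.21C of acid. Standard plates, at roughly 2.5 mM MES, thus absorb only about 0.5 mmol/L, which activated roots can exceed locally. Using 10 mM quadruples that capacity and shrinks A.

Therefore, grow both genotypes at both concentrations, matching starting pH, age and ideally potassium. With seedlings or plates as replicates, estimate the interaction

D(10) − D(2.5) = A(2.5) − A(10).

A positive interaction, with D(10) near or above zero, implicates medium acidification. D(10) approximates G only if little acidification remains. Since 10 mM is only a working value, check this with a pH indicator.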